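You might blame a feeble bacterial extract on too little sonication, reasoning that more ultrasound would free more protein-making machinery. But beyond an optimum, sonication lowers activity, possibly by releasing nucleic acids and debris that interfere. A warm incubation and another spin then help to repair an extract that gentler treatment would have left working well.

What carries over to other fields is that energy acts on everything in a sample, including the things that you would rather leave alone.

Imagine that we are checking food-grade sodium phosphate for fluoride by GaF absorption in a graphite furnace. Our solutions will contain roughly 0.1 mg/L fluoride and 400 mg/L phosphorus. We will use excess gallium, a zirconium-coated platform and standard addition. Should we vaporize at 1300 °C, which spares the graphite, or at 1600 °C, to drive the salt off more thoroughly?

The second option buys thoroughness with energy, and so risks stirring up the bystanders. For ultrasound read heat, and for debris read phosphate. The resemblance stops short of the direction of the error, which you simply have to know. Phosphate gives a spectrum that overlaps the GaF line and grows with temperature. At 1600 °C we would read something like 50% high, and might reject a good batch.

Nor can we count on repair afterwards, as the biochemist partly can. Standard addition corrects sensitivity, but it counts overlapping absorption as fluorine.

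Take the cooler option, and heat only as far as efficient GaF formation demands. Confirm with a scan from 1000 to 1600 °C that 1300 °C lies just above the GaF maximum. Even there, phosphate may add about 20%, so inspect the spectrum around 211.248 nm. If you see dense structure, dilute further, watching the gallium blank, and cross-check with a fluoride electrode.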